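It is tempting to assume that soils at the same percentage of their water capacity are equally moist to an earthworm. But the standard percentage suits artificial soil. Natural soils with finer pores grip water more tightly, and can end up too dry.

Similarly, fine copper powder, used to strip sulfur from extracts, degrades some pesticides. Coarse, rinsed granules largely spare them in solvent, probably because they expose less surface. Each rule silently assumes its original material.

**Exercise**

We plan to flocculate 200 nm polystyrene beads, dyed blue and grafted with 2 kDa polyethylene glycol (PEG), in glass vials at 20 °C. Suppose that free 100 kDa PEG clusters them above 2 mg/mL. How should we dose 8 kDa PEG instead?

**Solution**

Converting the dose means borrowing a rule from another material, which makes the new one seem more familiar than it is. Depletion formulas assume hard surfaces, as the moisture rule assumes artificial soil and the copper warning assumes powder. These beads have a soft coat, which small coils may penetrate. Scaling suggests 3–15 mg/mL, where they would stay dispersed and the polymer would seem useless.

The true shift has to be measured. Limited evidence puts it at 40–50 times the long-chain mass concentration, or 80–100 mg/mL. Prepare a 300 mg/mL stock, and test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Look for rapid settling, and refine around the first positive vial.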